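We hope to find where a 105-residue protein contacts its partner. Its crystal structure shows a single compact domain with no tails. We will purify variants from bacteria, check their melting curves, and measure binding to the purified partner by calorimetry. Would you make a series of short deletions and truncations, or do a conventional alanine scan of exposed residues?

You needn't fear that a third protein bridges the interaction, since both components are purified.

Either design infers a site from lost function, which can mislead when an alteration disables more than it removes. In modular proteins, a large deletion may knock out an intact neighbor, and the answer is to tile the area with small deletions, test fragments alone, and check spacing with replacements.

Those methods depend on pieces that can be removed while the rest stays folded. Your protein is one tight fold, with no interdomain linkers. Even short deletions or truncations could wreck it, leaving a row of inactive variants that locates nothing.

Go with the conventional scan. Choose outward-facing side chains from the structure, change them individually to alanine, and run your melting curves and titrations as planned. Substitutions that weaken binding, preserve stability and cluster on one face mark the likely contact surface.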